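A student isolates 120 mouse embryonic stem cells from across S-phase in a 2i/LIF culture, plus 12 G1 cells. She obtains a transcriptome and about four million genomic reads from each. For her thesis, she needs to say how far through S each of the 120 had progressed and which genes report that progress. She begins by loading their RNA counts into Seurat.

**1. Which default label is likely to be most common?**

G1 is, and it may cover most cells. It requires only two negative scores. Guessing a quarter assumes that scores center on zero, which coarse control-gene matching does not ensure. Her occasional S and G2/M calls will tend to mark early and late S, respectively.

**2. How should she measure progress?**

She should bin genomic reads at 40–80 kb, correct against her G1 cells and identify replicated bins with a two-state hidden Markov model. Progress equals 100 × replicated bins / analyzed bins, without X, abnormal chromosomes or blacklisted regions. She keeps cells between 10% and 90%.

**3. Can she borrow reporter genes from a human line?**

They are unlikely to transfer, although whether species or cell type matters more is unresolved. She should fit log expression against progress with generalized additive models, selecting genes at a 5% false discovery rate that reach 1 TPM in at least 20% of cells. Their diffusion map should follow progress, with Plk1 rising along it in independent data from her cell type.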